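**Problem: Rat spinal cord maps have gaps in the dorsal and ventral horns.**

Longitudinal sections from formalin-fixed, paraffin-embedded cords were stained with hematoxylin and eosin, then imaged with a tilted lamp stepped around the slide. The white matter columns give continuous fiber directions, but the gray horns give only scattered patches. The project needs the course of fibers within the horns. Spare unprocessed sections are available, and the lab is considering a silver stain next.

**What to change:** Scan the spare sections before they touch xylene. A different stain is unlikely to help much, because the preparation stage matters more. Tissue in paraffin scatters strongly and yields orientations in both gray and white matter, probably through greater refractive index contrast. Removing the wax costs the gray matter signal, and staining brings back only part of it. Good maps of the columns do not show that the horns were measurable.

**How to proceed:** Wipe dust from the bare glass and apply no solvent-based mountant. Reset the exposure on the waxed tissue, which may need around a tenth of the previous time or less. Keep that setting while imaging every 10–15° around a full circle, with the lamp at about 45°. Divide by blurred, normalized diffuser images from matching angles. Average the angles of each opposing peak pair, modulo 180°, to obtain orientations.

**How to confirm:** The gain rests on sparse evidence from brain, so test it in cord. Check that horn orientations recur in adjacent sections, then stain and rescan one. Directions in the columns should agree.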